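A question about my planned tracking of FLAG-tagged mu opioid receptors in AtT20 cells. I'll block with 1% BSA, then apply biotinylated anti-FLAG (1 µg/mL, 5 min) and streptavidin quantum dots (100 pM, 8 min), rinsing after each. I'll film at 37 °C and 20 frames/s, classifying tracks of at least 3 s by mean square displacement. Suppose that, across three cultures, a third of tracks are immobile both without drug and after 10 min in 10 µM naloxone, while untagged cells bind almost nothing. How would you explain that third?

My first reading is that about a third of the labelled receptors are anchored or tightly confined at rest. The nearly blank untagged cells argue against dots stuck nonspecifically, and the unchanged fraction in naloxone argues against stray agonist holding receptors still.

Could the label itself be stopping them? It is present in both conditions, so naloxone cannot answer that. A quantum dot is bulky, but it moves through medium roughly a hundred times less viscous than the membrane, so the receptor dominates the drag. Crowding may slow some dots, but would hardly halt a third of them on an exposed cell surface. The antibody can bridge two receptors, and a dot can catch more than one antibody, but membrane diffusion depends only weakly on size, so pairs and small clusters would still move clearly over 3 s. Stopping them would take extensive networks. That is unlikely when you label briefly, rinse away free antibody first and then add only 100 pM dots.

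So I would keep the first reading. The third most likely represents receptors restrained independently of agonist, for example by cytoskeletal or scaffold attachments, small membrane compartments or coated pits, although tracking alone will not distinguish these. Report it as the basal fraction of tracks that are immobile over seconds at your localization precision, and use it as the baseline for agonist experiments.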